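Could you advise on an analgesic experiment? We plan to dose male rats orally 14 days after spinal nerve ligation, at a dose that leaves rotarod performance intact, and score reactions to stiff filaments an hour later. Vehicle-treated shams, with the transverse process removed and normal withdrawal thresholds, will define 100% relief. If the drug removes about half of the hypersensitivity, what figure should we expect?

Most people would first ask about motor impairment, but your rotarod condition largely answers that. I would look at the healthy end of your scale, which is set by a group that has been through a procedure. Any effect that it shares with the experimental group drops out of the comparison. Pharmacologists meet this when they inject an antibiotic as a gut-sparing control for oral dosing. The injection can lower bacterial metabolites too, possibly because drug arrives through bile, making the gut's contribution look small.

If your shams are still sensitised, you will understate the hypersensitivity to be treated. Removing half of it will then read as more than 50% relief, and a rat brought to sham level could be wrongly declared normal.

At two weeks, such shams can be hyperalgesic on the operated side even with normal thresholds and weight bearing. Not every lab finds this, so test it. Run age-matched naive rats on the same schedule, before surgery and on day 14 before dosing. Apply ascending filaments up to 100 g, five times each, grading reactions from 0 for none to 4 for licking or biting. Compare sham and naive changes in the area under the curve beyond each paw's preoperative threshold. If the shams rise more, let vehicle-treated naive rats define complete relief.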